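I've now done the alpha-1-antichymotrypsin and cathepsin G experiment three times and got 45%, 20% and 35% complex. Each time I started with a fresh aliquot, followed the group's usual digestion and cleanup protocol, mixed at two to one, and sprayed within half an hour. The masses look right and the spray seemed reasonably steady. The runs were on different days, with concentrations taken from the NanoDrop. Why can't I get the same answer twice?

My best bet is that the amount of active protein surviving your preparation varies, so your two to one ratio isn't the same each day. The NanoDrop counts inactive protein and leftover enzyme too. Assuming the digestion is a deglycosylation, warm incubation can leave some antichymotrypsin polymerised or latent, while cathepsin G readily sticks to filters and tubes, especially in low salt. Cleaved antichymotrypsin is also easy to miss, because its fragments stay together in native MS and add only 18 Da. Prepare one batch of each protein, freeze single-use portions in low-binding tubes, and set the ratio by titrating inhibitor against cathepsin G activity, using its standard chromogenic substrate.

Timing is the next suspect. The covalent complex forms within seconds at micromolar concentrations, but any free cathepsin G then degrades it, so five minutes and thirty can give different answers. This matters most if the protease is your excess component. Use a twofold excess of active inhibitor, incubate for exactly five minutes at a fixed temperature, and stop with 1 mM fresh PMSF, remembering that it adds 154 Da to free protease.

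The third possibility is the measurement, since emitters and tuning change the relative response of free protein and complex even with a steady spray. Keep the settings fixed and integrate all charge states and glycoforms the same way.

You can separate these in an afternoon. Make one stopped reaction and spray it from three emitters, where scatter points to the measurement. Then stop portions of another at 2, 10 and 30 minutes and run them on SDS-PAGE beside inhibitor alone. The complex survives SDS, so a fading band with new fragments means degradation. If both tests are steady, compare digested and undigested inhibitor against the same protease, where less complex implicates the preparation.

If MS remains erratic, quantify by gel and use the spectra for identity. With inhibitor in twofold excess, expect at most half of it in complex.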